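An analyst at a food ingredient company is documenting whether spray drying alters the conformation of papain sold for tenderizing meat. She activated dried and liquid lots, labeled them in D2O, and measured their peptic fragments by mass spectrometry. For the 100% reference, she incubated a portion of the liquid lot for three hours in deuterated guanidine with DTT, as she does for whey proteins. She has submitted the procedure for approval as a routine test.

Block the papain's active site before adding guanidine, and carry a second, solvent-only portion alongside it. Unlike a typical whey protein, a protease can cut itself during this incubation, even in 6 M denaturant. Peptides spanning its preferred sites then have no 100% value, and later handling cannot recover them.

E-64 is a suitable inhibitor. A 13-fold molar excess for 30 minutes at 25 °C is only a starting point, so verify that activity is gone. Because E-64 binds the catalytic cysteine covalently, that peptide may disappear from its usual mass. Read it from the solvent-only portion if it survives there.

Hold both portions for about three hours at 25 °C in 6 M deuterated guanidine with reductant, at the samples' deuterium fraction, and process them like the samples. Use the inhibited values for peptides prone to cleavage.

The concern comes from qualitative evidence on another enzyme, so check whether E-64 rescues peptides that are depleted relative to undeuterated papain. Peptides with no usable reference can still be compared between lots as uncorrected uptake.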